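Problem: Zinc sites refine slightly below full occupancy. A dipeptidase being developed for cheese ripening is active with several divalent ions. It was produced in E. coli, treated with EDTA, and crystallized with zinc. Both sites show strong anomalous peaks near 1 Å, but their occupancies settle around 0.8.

Such data arise from partly filled zinc sites or from host manganese that outlasted chelation, as can happen in M17 aminopeptidases. Both give similar density and an anomalous peak, so identify the element before refining further. Measure X-ray fluorescence on a back-soaked crystal (manganese emits at 5.90 keV, zinc at 8.64 keV). Then compare that crystal's anomalous maps at 0.98 and 1.305 Å, across the zinc edge. Zinc peaks drop about fivefold at the longer wavelength, while manganese peaks strengthen. Several neighboring metals also strengthen, so let the spectrum name the replacement.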